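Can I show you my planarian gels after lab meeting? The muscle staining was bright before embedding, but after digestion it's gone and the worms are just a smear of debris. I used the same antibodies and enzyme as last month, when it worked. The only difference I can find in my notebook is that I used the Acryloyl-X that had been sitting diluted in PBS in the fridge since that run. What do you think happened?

Yes, bring them along, but my bet is that the Acryloyl-X had gone off. Its NHS ester hydrolyses within hours in PBS, and refrigeration won't preserve it for a month. Without active anchor, the proteins and antibodies never attach to the gel, so digestion releases them. That explains both the lost signal and the debris. Those gels can't be rescued, because anchoring has to precede polymerisation.

Make a 10 mg/mL stock in anhydrous DMSO and keep single-use aliquots desiccated at −20 °C, warming each before opening. Dilute to 0.1 mg/mL in PBS immediately before use and incubate the worms overnight at room temperature. Wash out any Tris, glycine or blocking protein first, since these consume the ester. Stained worms that haven't been embedded can simply be anchored again.

The less likely cause is poor gel formation inside the worms, from tired APS or too little monomer penetration. A firm gel around the smear points to anchoring, while a soft gel or a cavity where the worm was suggests a gelation problem. Use fresh APS and keep the infiltration cold so that it doesn't set early.

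Try a few spare worms with fresh anchor, alongside a couple with the old solution, keeping digestion unchanged. Image them before and after digestion, and you should have your answer within a few days. If both groups fail in firm gels, open a new vial of Acryloyl-X, as moisture may have reached the stock too.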